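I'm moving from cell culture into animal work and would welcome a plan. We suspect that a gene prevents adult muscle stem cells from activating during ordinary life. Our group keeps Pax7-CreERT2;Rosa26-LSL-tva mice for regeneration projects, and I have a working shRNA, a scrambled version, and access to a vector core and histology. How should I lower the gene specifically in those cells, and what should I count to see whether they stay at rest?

Deliver concentrated RCAS through the tail vein on three days in a row, and leave the muscle alone. Its preference for dividing cells tempts people to reject it or injure first. Repeated dosing can nevertheless mark enough satellite cells to analyze, whereas injury starts activation signaling within minutes and erases the state you care about.

Ask the core for two RCASBP(A) preparations, each with mCherry under CMV and one of your hairpins under U6. Treat the mice with tamoxifen to switch on the TVA receptor, and begin the injections three days afterward.

Start small, because the approach has little published support and has worked inconsistently elsewhere. There is no established titer to copy. Find out what proportion of all Pax7+ cells turn red, and choose your dose and number of sections accordingly. Inject some TVA-negative animals for background. Also supply EdU over the dosing days to see whether you are preferentially catching dividing cells, which could look quiescent again by harvest.

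In the main experiment, take a few mice at 72 hours. Their fibers should be dark, so that red fibers later point to fusion. Collect everyone else three weeks after the third injection and fix the tissue at once. Image mCherry and laminin alongside Pax7 or MyoD.

For every animal, work out the percentage of red single cells positive for each marker. Then divide red fibers by red single cells over entire cross-sections. This activation index captures cells that have already fused and partly corrects for variable infection. Overall Pax7 numbers may not budge, so don't depend on them.

With scrambled virus, you should see above 95% Pax7+, below 5% MyoD+, and occasional red fibers. If MyoD is high there, suspect damage. If only knockdown raises MyoD and the index, that supports lost quiescence in the cells you labeled. Removing the gene across the pool takes a conditional knockout.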